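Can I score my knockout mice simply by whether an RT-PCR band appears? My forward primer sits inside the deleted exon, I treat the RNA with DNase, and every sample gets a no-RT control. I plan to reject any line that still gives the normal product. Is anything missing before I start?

Best answer: That rule could discard a true null. Genomes carry retrocopies, reinserted versions of spliced mRNAs that survive the parent gene's deletion. A transcribed copy retaining both primer sites gives a normal-sized band while no-RT controls stay clean. Mouse Rap1a behaves this way.

First search genome assemblies for intronless matches to your mRNA. If you find any, choose an enzyme that cuts only the parental amplicon. Digest products from both genotypes, including pure parental product to confirm complete cutting. Score the knockout by loss of the fragments, even if an uncut band remains.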